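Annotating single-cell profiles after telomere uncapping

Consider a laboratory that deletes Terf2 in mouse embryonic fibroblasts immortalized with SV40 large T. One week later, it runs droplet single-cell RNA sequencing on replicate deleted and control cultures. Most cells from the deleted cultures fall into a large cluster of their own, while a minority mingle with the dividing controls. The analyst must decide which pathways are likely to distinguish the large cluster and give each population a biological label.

It is tempting to exclude p53 signaling from the candidates because large T inhibits p53. Doing so risks discarding a defining feature of the large cluster. The protein is still made, and persistent signaling from many exposed chromosome ends probably activates more of it than large T can contain. Such cells can induce p53 targets and cease dividing.

1. Check the Trp53 genotype and the duration of damage. With an intact gene and a week of uncapping, expect a clear increase in Cdkn1a and the wider target set. An increase in Mdm2 is also likely, although its size is less predictable.
2. Verify depletion of TRF2 and its partner RAP1 by immunoblot, and seed cells for colonies. Genotype any that grow. The minority resembling controls may have escaped deletion, and their expansion would weaken the average response.
3. Sum counts within each replicate culture, compare deleted with control cultures, and rank genes by the signed test statistic. Test the Hallmark p53 set and a senescence set for enrichment.
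4. Map the responding genes onto the clusters. Require support from targets such as Mdm2 and Gdf15 before assigning a label, because Cdkn1a also has other regulators.
5. Measure the size of the induction by quantitative PCR relative to undeleted cells.
6. Consult these results before ascribing any absent program to large T, and confirm important negatives in nonimmortalized fibroblasts where possible. If respiration is measured, divide it by citrate synthase activity to allow for the greater mitochondrial mass of enlarged cells.

This expectation rests on limited evidence. Partial dampening by large T remains possible, and proving dependence on p53 would require removing it. The prediction should not be carried over to brief or mild damage, p53-null lines, human cells or other viral oncoproteins.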